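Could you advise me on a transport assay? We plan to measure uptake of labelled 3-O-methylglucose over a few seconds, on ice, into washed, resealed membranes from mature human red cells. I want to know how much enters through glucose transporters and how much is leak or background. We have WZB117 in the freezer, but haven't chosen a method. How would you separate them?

I would subtract the uptake remaining under a blocker. Such subtraction misleads when the compound reaches a second process that also affects the measurement. Valinomycin, for example, is added to relieve an enzyme of an opposing voltage, but can inhibit the enzyme itself and hide the expected acceleration.

With WZB117, the concern is respiration. In activated human CD4+ T cells it can fall at doses far below those that stop glycolysis, so people studying those cells should titrate against both, particularly as reports are mixed.

Your membranes, however, come from cells without mitochondria, and this transport needs no metabolic energy. There is no respiration to lose. Use enough WZB117 to bring inhibition to a plateau, and subtract the remaining uptake from that with matched vehicle.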